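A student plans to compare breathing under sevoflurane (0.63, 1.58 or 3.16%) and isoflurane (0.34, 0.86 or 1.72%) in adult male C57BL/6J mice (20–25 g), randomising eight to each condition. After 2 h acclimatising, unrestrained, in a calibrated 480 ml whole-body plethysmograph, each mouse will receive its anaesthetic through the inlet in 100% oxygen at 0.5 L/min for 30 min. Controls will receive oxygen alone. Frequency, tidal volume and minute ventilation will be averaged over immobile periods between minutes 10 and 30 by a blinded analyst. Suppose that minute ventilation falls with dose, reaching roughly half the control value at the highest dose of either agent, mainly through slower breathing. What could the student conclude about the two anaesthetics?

The first question is whether the mice receive the stated concentrations during measurement. A 480 ml chamber flushed at 500 ml/min has a time constant of about one minute, so it reaches roughly 95% of the inlet concentration in three minutes and over 99% in five. Exchange would have to be several times slower to distort a window starting at minute ten. Uptake of both agents in mice is also rapid.

The plethysmograph responds mainly to the warming and humidification of inspired gas. An anaesthetised mouse can cool by several degrees in half an hour, shrinking the signal even if its breaths stay the same size. In a room-temperature chamber, a 3 °C fall could understate tidal volume by roughly 20%. However, if breathing were really unchanged, this artefact would give smaller deflections at the same frequency. The supposed fall comes mainly from slower breathing, which does not depend on volume calibration. Cooling may also contribute to real slowing, but is unlikely to explain most of a halving. Body temperature should be supported, measured and used in the volume calculation.

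Sniffing and exploration could inflate control frequency and make simple sedation resemble respiratory depression. Two hours of acclimatisation and analysis of immobile periods remove most of that difference, and oxygen exposure is matched across groups.

The student could therefore conclude that both agents depress ventilation dose-dependently in these mice breathing oxygen, mainly by reducing frequency. The concentrations are paired at a ratio of about 1.8, close to the ratio of their minimum alveolar concentrations, so depression is broadly similar at comparable anaesthetic depth, with isoflurane more potent per volume percent. This would not establish exact equivalence or a shared neural mechanism, and small tidal volume differences would need temperature correction before interpretation.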